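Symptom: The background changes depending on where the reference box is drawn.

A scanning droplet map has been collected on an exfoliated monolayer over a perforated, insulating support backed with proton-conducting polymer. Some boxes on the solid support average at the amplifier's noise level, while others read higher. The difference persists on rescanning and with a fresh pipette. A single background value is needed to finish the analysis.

Possible cause: The higher boxes may cross wrinkles that lead to holes. Protons can pass through the monolayer and move along the space beneath a wrinkle to the polymer. Averaging more boxes only mixes this transport into the blank.

Action: Acquire atomic force microscopy height and adhesion maps of the sample in its coated state. Extend them to surrounding holes, including those outside the electrochemical scan. Mark ridges a few nanometres tall, then align the settled current map with them. Compare the current between the probe barrels at high and low pixels to exclude uneven wetting.

Where elevated pixels follow a ridge to a hole, retain them and report them separately as probable channel transport. Expect the band to be roughly as broad as the meniscus. Where they have no link to a hole, inspect for leakage or damage. Redraw the reference box on flat support, avoiding these features and all rims.

Limits: Observations of this effect are few and confined to monolayer hBN. Water is the presumed conductor, and no safe distance from a hole has been established.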